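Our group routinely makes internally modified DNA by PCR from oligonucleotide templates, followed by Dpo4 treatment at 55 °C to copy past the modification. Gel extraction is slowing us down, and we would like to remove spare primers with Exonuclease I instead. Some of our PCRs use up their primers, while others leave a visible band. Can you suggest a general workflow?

Sort each batch by denaturing PAGE with SYBR Gold. Where primers are undetectable, add Exonuclease I directly to the cooled Dpo4 reaction.

For visible primers or unchecked batches, first remove polymerase and dNTPs on a column, straight from 55 °C, and restore a compatible magnesium-containing buffer before digesting. Otherwise, Dpo4 can extend weakly paired primers at 37 °C before they are degraded, creating duplex dimers that the exonuclease cannot remove. Brief heating will not disable Dpo4.

Finish either route with exonuclease inactivation and a column. The evidence is qualitative, so check gels for new short bands.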